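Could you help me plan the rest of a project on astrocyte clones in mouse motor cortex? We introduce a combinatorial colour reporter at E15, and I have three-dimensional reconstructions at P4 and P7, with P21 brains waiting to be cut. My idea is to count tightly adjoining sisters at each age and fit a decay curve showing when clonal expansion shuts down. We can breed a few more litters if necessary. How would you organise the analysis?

Plan for a flat curve, with around 20% of labelled astrocytes in adjoining pairs, or doublets, at all three ages. Division is almost gone by P21, but sisters also become less mobile, and some apparently never part. Your fit would therefore suggest that expansion continues long after it has subsided. I would build the shutdown curve from EdU or Ki67 and organise the work like this.

1. Assign sisters conservatively. Keep colour combinations occurring at under 2%, and require cells to be less than 600 µm apart, checking that cutoff against how far your rarest combinations extend.
2. Score doublets in your reconstructions and the P21 brains, which will expose the lasting fraction. Use a three-dimensional distance below one mean nuclear diameter, roughly 6 µm. Each animal's value is 100 × cells in doublets / labelled astrocytes scored. Hold the cutoff constant, because the percentage depends on it.
3. Spend the new litters on four groups, fixed at P4 or P7 and given EdU either 24 or 48 hours earlier. Record how far apart EdU-positive sisters lie. Spacing should increase with the delay, showing movement, but be distinctly tighter at P7, on average less than the width of one astrocyte territory.
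4. Run Ki67 staining at every age. The positive fraction of labelled astrocytes gives you the decline you wanted. Look within doublets too, where some will already be negative at P4 to P7, although this will not tell you when they formed.
5. Map depth below the pia. Freshly divided doublets should share the distribution of EdU-positive pairs. I expect yours to span the cortex while the EdU-positive pairs favour upper layers.

Treat 20% as a provisional guide, since support is limited and small age differences are possible. Stalling has been inferred without live tracking, which makes your spacing measurements especially useful.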